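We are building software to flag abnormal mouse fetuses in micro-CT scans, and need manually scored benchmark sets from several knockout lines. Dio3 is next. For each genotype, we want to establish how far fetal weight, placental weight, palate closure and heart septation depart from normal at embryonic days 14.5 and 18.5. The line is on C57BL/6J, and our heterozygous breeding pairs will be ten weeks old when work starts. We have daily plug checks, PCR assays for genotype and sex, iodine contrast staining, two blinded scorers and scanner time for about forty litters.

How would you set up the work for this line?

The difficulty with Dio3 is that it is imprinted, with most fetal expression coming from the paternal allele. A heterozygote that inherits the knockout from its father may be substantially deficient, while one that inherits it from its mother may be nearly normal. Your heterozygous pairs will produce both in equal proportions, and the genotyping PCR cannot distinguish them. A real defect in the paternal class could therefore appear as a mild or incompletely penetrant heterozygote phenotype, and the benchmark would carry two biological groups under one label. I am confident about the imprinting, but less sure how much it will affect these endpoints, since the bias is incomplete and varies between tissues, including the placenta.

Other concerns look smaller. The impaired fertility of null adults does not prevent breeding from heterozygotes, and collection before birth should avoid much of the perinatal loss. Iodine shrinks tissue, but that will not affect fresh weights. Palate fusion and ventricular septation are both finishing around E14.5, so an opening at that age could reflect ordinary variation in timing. Judging that requires fetuses whose timing is known to be normal. Can the mutation reach a fetus that does not carry it? Here it plausibly can, because Dio3 controls thyroid hormone exposure in maternal and placental tissue, and every intercross wild type has a carrier mother and probably mutant neighbors. If whole litters were delayed, the genotypes could look alike while all departed from normal. Whether that happens has to be measured against pregnancies with no knockout allele.

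I would therefore run wild-type by wild-type matings alongside the intercrosses, using colony mates of the same age and parity. Collect twelve intercross and eight wild-type litters at each age. Label heterozygotes as a mixture of parental origins, leaving their separation to later reciprocal crosses. After blind scoring, compare mutants with their littermates, then compare wild-type littermates with the offspring of wild-type parents, modeling litter as a random effect. Never pool those two wild-type groups, and use E18.5 to see whether early openings persist.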